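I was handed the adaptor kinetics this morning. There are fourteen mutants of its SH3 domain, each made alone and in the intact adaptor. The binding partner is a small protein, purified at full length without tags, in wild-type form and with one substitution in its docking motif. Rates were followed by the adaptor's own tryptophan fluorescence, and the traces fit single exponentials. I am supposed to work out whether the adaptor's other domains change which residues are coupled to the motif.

Do I need another ligand first? I would if this were a clipped, dye-bearing motif, since distal couplings can fade when such a peptide is lengthened, even at similar affinity. But this partner is already whole and unlabeled, so I can proceed normally.

I'll take Kd = koff/kon and calculate RT ln of the product of the two single-mutant Kd values over the product of the wild-type and double-mutant values. Then I'll subtract isolated from intact, propagate errors, and credit reproducible differences beyond about 0.2–0.3 kcal/mol to the other domains.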